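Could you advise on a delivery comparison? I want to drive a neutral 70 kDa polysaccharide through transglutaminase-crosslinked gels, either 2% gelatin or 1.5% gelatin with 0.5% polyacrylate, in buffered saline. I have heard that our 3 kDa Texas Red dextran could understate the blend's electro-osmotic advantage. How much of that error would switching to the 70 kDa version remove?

Switching is your best bet. It removes the size mismatch, which can cost about threefold: expect the large dextran to move at half the small one's speed in gelatin, but 1.5 times its speed in the blend. It cannot guarantee your polysaccharide's exact ratio, since you are still measuring a tracer.

Results vary between labs, so find your own correction by running both dextrans side by side in saline, with at least three channels per gel. Subtract field-off from field-on velocity and divide by the field. Report both blend-to-gelatin ratios, and design around the 70 kDa one.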